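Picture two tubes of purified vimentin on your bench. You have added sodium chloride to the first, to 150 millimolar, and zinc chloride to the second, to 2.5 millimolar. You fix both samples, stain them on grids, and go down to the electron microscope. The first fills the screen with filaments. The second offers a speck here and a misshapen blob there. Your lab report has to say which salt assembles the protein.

Both can, but zinc makes enormous bundles that grids tend to miss. We suspect they stick badly or rinse off, though that remains untested. So let them form where you can see them. Mix five microlitres each of 10 micromolar vimentin and 5 millimolar zinc chloride directly on a slide. Cover it, keep it wet for fifteen minutes, and look by differential interference contrast, without washing. Repeat with some fluorescent vimentin to confirm that the fibres are protein. For sodium chloride, stay with electrons, because light cannot resolve single filaments.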